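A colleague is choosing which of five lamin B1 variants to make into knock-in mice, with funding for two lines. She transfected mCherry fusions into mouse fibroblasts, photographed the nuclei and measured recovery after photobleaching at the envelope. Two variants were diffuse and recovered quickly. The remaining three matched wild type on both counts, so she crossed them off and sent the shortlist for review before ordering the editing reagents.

Remake all five variants and wild type with the CaaX cysteine replaced by serine, and test them beside the originals before dropping any candidate. The originals are farnesylated, and membrane attachment can supply both envelope localization and slow recovery despite faulty assembly. The three rejections therefore rest on two readouts with one blind spot.

Keep the cell line and expression level constant, and judge each variant against the wild type with the matching tail, since even normal lamin targets the rim less well without its lipid. Count nuclear, mixed and cytoplasmic cells on days one and two, about 200 per construct. Within each compartment, compare mobile fractions, calculated as (plateau − postbleach)/(prebleach − postbleach).

Any variant that departs from its control only when unanchored belongs back among the candidates, pending an assembly assay on purified protein. That result would not guarantee a phenotype in mice, whose protein will retain the anchor. Support for this effect is also slim and limited to fly lamin, but six extra plasmids are a cheap way to check before committing to animals.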